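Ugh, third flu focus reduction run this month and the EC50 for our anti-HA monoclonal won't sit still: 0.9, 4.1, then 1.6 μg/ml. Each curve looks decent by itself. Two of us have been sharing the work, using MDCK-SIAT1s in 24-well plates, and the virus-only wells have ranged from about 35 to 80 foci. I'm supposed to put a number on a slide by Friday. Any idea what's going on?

My best bet is a noisy virus-only baseline, compounded by differences between the two of you. Two to threefold variation is common in this assay, so your 4.6-fold spread is only somewhat high. In order, I'd check these:

1. The baseline and fit may be shifting. A well of 35 foci carries about 17% counting noise, and an error in the control moves the whole curve. Refit each run against its own plate's controls, with the plateaus fixed at 0 and 100%. If the EC50s converge, it was mostly analysis.

2. You may be handling or counting differently. See whether the 4.1 belongs to one person, and recount the same wells blind with one minimum focus size, such as five cells. Agree on tip changes between dilutions, preincubation time, and whether concentrations are quoted before or after adding virus, which alone is twofold. Check that you both put antibody in the overlay at the full final concentration. If yours binds the stalk, leaving it out can raise the EC50 severalfold or more, because infections that escape at entry are then free to spread into countable foci.

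3. Virus delivery or cell condition may vary. A range of 35 to 80 between runs suggests thawing, dilution or confluence, while that range within a plate suggests mixing or drying. Twofold more virus shouldn't by itself move the EC50 much. Use a fresh single-use aliquot, one master dilution and just-confluent cells of similar passage.

4. The antibody may have been handled differently. This is less likely without a steady decline, but use one fresh aliquot from here on.

Before Friday, have each of you run a plate on the same day with shared cells and virus, making your own antibody dilutions. Use nine threefold steps centered near 2 μg/ml in duplicate, five virus-only wells at 60 to 80 foci, and one mock. Agreement within twofold points to day effects, while a bigger gap points to technique.

If time runs out, put "EC50 about 1.8 μg/ml (geometric mean, n = 3, range 0.9 to 4.1)" on the slide. That's a defensible number, and I wouldn't drop the 4.1 without a documented reason.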